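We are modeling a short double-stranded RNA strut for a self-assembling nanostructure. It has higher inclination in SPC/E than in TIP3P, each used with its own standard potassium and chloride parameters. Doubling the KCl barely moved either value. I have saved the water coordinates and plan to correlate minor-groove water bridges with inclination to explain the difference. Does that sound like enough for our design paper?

Correlating bridges with inclination is customary, but cannot separate water from the ion parameters that changed alongside it. SPC/E's potassium typically binds phosphates and the major groove more, making it the likely main cause. Your salt test cannot exclude this, since inclination plateaus with concentration yet still depends on ion parameters.

Evidence across duplexes is sparse, so test yours. Simulate both waters with both ion sets, at identical box sizes and ion numbers. Measure core inclination and count potassium within roughly 3.5 Å of RNA. Credit water with the difference that persists when the ions are the same.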